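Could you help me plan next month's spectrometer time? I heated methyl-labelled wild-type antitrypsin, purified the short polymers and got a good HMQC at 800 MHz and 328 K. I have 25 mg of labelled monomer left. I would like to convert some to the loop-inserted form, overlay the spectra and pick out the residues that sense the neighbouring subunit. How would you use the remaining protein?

Commit most of it to a chymotrypsin digest. Much will end up as covalent complex, but the free product is cut at P1–P1′ and carries the complete inserted strand.

Resist saving protein with Glu-C. Its P5–P4 cut shortens that strand by four residues and moves two patches of methyls under sheet A by up to roughly 0.3 ppm. They would look just like the contacts you are seeking.

Try a small aliquot first, using bovine chymotrypsin and antitrypsin at a molar ratio near 1:1.5, overnight at 37 °C. Then scale up, quench with a cocktail that blocks serine proteases, and elute from an anion exchanger with 0–1 M NaCl in 20 mM Tris, pH 8.0. Keep only fractions containing pure cleaved protein by gel, and verify their mass.

Acquire at 328 K in your polymer buffer, then plot Δδ = √[ΔδH² + (ΔδC/4)²] on the structure. Be prepared for almost complete overlap. That would establish the subunit fold while giving you only indirect information about the linkage.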